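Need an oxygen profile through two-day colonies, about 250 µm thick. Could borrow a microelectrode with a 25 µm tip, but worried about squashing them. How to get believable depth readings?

Borrow it. A 25 µm tip is workable for a 250 µm colony, though expect resolution of roughly 25 to 50 µm. Local denting and misjudging the surface are bigger risks than squashing the whole colony.

Assuming it is a Clark-type sensor, polarise it until stable, ideally overnight, and calibrate at growth temperature in air-saturated water and alkaline ascorbate for zero. Leave the colony on its agar in humid air, since flooding changes the oxygen supply.

Mount the sensor on a micromanipulator, preferably motorised, and watch from the side through a stereomicroscope. Define zero as visible first contact. Start about 100 µm above the centre and descend in 25 µm steps, waiting for a steady signal, usually 5 to 10 seconds. Use only downward readings and a fresh spot each time. If the colonies are on filters, stop short of the membrane, which can break the tip. Practise on bare agar first.

To test the depths, measure thickness independently on a sister colony by confocal imaging or cryosection, and compare profiles from at least three colonies. Pause once partway down the gradient, as a rising signal suggests oxygen leaking along the shaft.

If the surface dimples by more than about one step, switch to a 10 µm tip. That is also the better choice if oxygen disappears within two or three readings.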